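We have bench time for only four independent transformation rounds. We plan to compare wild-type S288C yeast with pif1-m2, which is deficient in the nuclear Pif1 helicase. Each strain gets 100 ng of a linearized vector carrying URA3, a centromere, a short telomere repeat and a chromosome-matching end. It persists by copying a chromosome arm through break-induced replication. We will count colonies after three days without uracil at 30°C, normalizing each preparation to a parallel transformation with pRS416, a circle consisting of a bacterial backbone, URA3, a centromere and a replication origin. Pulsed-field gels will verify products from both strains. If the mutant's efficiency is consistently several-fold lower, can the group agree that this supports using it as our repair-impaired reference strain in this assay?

Pif1 supports the long stretches of DNA synthesis in break-induced replication, so fewer colonies is the expected direction. But how deficient is pif1-m2? The allele preserves the mitochondrial protein and leaves some nuclear activity. That residue should allow some repair and shrink the difference from wild type. A reference strain only needs to be reproducibly impaired, so a several-fold drop despite it would still serve.

Could colonies arise without copying the chromosome arm? Pif1 normally restrains telomerase at broken ends, so the mutant is much more prone to healing them with new telomeres. Some vector might survive that way, or by circularizing. Yet extra survivors in the mutant would raise its apparent efficiency, hiding part of the defect instead of creating one. The pulsed-field gels will also show whether products from both strains have the expected size.

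Is pRS416 a fair denominator? It corrects for DNA uptake and survival, but it must also replicate and segregate, and Pif1 has minor roles in ordinary replication. Suppose the mutant established the circle ten percent less efficiently for that reason. A true fourfold defect would read as 3.6-fold, again understating it. To manufacture a several-fold defect, the mutant would have to establish the circle several times better at equal uptake, and I see no mechanism for that. Slow growth is similarly unconvincing, since the mutant retains mitochondrial function, grows nearly normally, and has three days to form colonies.

Are four rounds enough? Transformation yields fluctuate, but the parallel circle removes much of the variation between preparations. If the log ratios had a standard deviation of 0.4, four rounds would give a 95 percent interval of about 1.9-fold either way, comfortably separating a fourfold reduction from no effect.

Yes, the group can agree. I am confident that a consistent several-fold reduction, with the products verified as described, would support using pif1-m2 as the repair-impaired reference in this assay, and the work should go ahead as planned.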